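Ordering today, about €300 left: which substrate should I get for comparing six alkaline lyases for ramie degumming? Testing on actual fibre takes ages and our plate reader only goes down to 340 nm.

Get polygalacturonic acid, preferably the sodium salt because it dissolves more easily. It's the standard substrate for alkaline pectate lyases, and 10 to 25 g from one lot is plenty and should fit your budget. If there's money over, add ordinary citrus pectin to see which enzymes tolerate methylation.

You can't read the usual 235 nm signal, so measure reducing ends with DNS at 540 nm, and order that and Rochelle salt today if you have none. Start with 0.2% substrate in 50 mM glycine buffer, pH 9, with 0.5 mM calcium chloride, for ten minutes at 50 °C, or use your process conditions. Run several enzyme dilutions, galacturonic acid standards and a time-zero blank for each enzyme, since formulations often contain sugars. Spin out any haze before reading. PAHBAH at 410 nm is the better choice if the enzymes are weak or scarce.

Activity on soluble substrate only roughly predicts degumming, so use it to cut six down to two or three. Also measure what survives an hour at process pH and temperature, because stability can matter more than initial rate. For a quick bridge to real fibre, incubate about 50 mg of chopped ramie bast in 1 mL for two hours and run DNS on the liquid against a no-enzyme control, saving full trials for the finalists.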